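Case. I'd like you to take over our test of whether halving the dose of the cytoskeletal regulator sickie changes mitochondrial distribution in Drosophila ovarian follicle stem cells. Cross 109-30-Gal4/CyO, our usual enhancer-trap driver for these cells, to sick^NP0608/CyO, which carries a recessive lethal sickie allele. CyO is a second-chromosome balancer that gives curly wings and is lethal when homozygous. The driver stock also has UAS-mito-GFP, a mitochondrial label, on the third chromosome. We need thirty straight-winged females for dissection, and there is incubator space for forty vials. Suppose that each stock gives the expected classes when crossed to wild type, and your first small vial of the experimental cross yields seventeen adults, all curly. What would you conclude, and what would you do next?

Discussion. Let's see first whether seventeen curly flies could be bad luck. CyO homozygotes die, so a third of the survivors should have straight wings. The chance of seeing none is two-thirds to the seventeenth power, about one in a thousand. They could be emerging late, and we can keep scoring that vial, but filling forty on that hope looks unwise.

Could half a dose of sickie be lethal? The allele gives the expected classes against wild type, so no. The driver chromosome and its GFP reporter pass the same test. The trouble appears specifically when the two second chromosomes meet.

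Now, the driver is an enhancer trap, which means it is an insertion in or near a gene active in these cells, and we keep it over CyO, as we would if it were recessive lethal. We are studying sickie because we suspect it works in those very cells. If 109-30 sits in sickie and disrupts it, our straight-winged class has two damaged copies, and everything we have seen follows.

There are rivals, though. I know NP lines are themselves Gal4 insertions, so the missing flies would carry two Gal4 sources, which might be toxic. A roughly doubled dose is usually tolerated, so I rank that lower. The chromosomes could also share an unrelated lethal. Both alternatives predict that the driver will survive over an independent sickie lesion without Gal4, so one cross can separate them from allelism.

My reading is that the class is almost certainly being lost, and probably because 109-30 is itself a sickie allele. If so, scaling up would yield at best rare escapers with both copies impaired, and our usual driver-only controls would already be heterozygous mutants.

I'll hold off on the forty vials and cross the driver to a molecularly defined sickie deficiency from another background, scoring about a hundred offspring. Around thirty-three straight-winged flies would count against my explanation, while none would strongly support it. For the dosage question itself, I'll switch to a follicle-cell driver located elsewhere and compare siblings with and without a Gal4-free sickie allele.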